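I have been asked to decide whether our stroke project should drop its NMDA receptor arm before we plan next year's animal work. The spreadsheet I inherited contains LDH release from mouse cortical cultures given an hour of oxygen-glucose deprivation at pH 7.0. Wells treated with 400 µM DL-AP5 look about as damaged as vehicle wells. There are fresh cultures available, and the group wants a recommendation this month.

Dropping the arm would assume that the drug did nothing except block NMDA receptors. At pH 7.0, I can't assume that. These neurons express acid-sensing ion channel 1a (ASIC1a), which the L-isomer in DL-AP5 potentiates. Extra acid injury might have offset real protection. That cancellation hasn't been shown directly, and the underlying evidence is limited, so I need to test it. For now, I can report only that DL-AP5 failed to protect.

First, I'll switch to 50 µM D-AP5. If I need broader blockade, I'll add 10 µM NBQX, plus 10 µM LY341495 for metabotropic receptors. CGS19755 won't do, because it also blocks glutamate's potentiation of ASIC1a.

A cleaner drug won't settle it, though. Even that cocktail can raise extracellular glutamate severalfold during deprivation, and glutamate itself potentiates ASIC1a and can worsen death. So my essential comparison is vehicle against D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit the channel. I'll measure medium glutamate alongside LDH, and run L-AP5 separately in the same layout.

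I'll match pH within 0.02 units after adding drugs, since a 0.1-unit error could mimic the entire potentiation.

On sister coverslips, I'll step from pH 7.4 to 7.0 with each isomer, leaving over a minute between steps, and confirm that ASIC blockade removes the current. Any other blocker gets that test with and without glutamate, ideally in ASIC1a-expressing cells lacking glutamate receptors. Testing at pH 6.0 would falsely reassure me, because the peak is already saturated.

If D-AP5 protects alone, the arm stays. If it protects only during ASIC inhibition, that suggests a masked NMDA receptor contribution, and I'll propose studying the combination. If it adds nothing in either condition, I'll have a defensible reason to lower the arm's priority.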